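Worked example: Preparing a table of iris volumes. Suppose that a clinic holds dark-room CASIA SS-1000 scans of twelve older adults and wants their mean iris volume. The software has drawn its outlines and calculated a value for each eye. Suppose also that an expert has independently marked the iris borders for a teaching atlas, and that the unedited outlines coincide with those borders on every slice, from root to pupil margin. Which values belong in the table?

A hasty analyst who raised these values to allow for missing tissue would overstate all twelve. Iris volume does come out low when automatic outlines cut off the root and pupil margin, as this scanner's V.7J.8 software routinely does, by about 7-10% on average relative to expert tracing. Such scans need editing slice by slice.

Here, however, the outlines already follow the expert's borders throughout. Volume is calculated from the borders, so retracing would return the same numbers. Enter the twelve automatic volumes unchanged, and report their mean and standard deviation.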